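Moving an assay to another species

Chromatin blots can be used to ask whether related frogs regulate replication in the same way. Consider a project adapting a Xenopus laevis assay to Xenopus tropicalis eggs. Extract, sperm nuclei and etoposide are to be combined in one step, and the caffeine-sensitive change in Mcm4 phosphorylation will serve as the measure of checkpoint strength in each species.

This design could mistake a difference in nuclear assembly for a difference in signalling. Etoposide present during sperm decondensation traps topoisomerase II on the chromatin. The nuclei remain small and carry less Cdc7, which caffeine cannot restore. Because this kinase is normally in surplus, the Mcm4 shift probably collapses only when its loss coincides with checkpoint-driven dephosphorylation.

Start the sperm without drug, watch for nuclear formation, and then add etoposide. Use about 30 minutes as a starting point and adjust for each extract, since replication begins shortly afterwards.

Reports from different laboratories disagree, and the timing may not transfer between species. In each, compare additions at 0, 15 and 30 minutes with and without 5 mM caffeine, harvesting at matched times after sperm addition. Record nuclear size, bound topoisomerase II and Cdc7, and verify checkpoint activation independently. Score Mcm4 as 100 × signal in the band's upper half / total signal. If Cdc7 is naturally limiting in one extract, the checkpoint alone might lower that score.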